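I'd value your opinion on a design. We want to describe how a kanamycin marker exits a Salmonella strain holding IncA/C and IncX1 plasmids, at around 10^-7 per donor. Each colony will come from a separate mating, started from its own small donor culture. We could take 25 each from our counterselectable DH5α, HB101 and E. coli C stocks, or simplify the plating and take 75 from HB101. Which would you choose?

The usual concern would be counting siblings as separate events, but your separate cultures dispose of that.

Independent events can still share a bias, though, when they are very uncommon and all detected in the same kind of cell. They may include different DNA rearrangements, with the detecting cell affecting which you find. Seventy-five HB101 colonies could give you a precise figure for, say, transposition onto IncX1, while badly underrepresenting fusion.

I'd take the first design. Recipients can yield different products from one donor, even recA⁻ pairs such as DH5α and HB101. Why is an open question, and other labs' evidence is mixed, so treat the comparison as your check.

Make one adjustment by splitting each donor culture three ways, so that all strains meet the same donors. Type the marker and both replicons, compare plasmid structures with the donor's, and give each recipient its own table. Afterwards, put each product into a single plasmid-free strain by transformation, and mate it with a common recipient and the one it came from. A jump, which can reach a millionfold, suggests a rare rearrangement followed by efficient conjugation.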